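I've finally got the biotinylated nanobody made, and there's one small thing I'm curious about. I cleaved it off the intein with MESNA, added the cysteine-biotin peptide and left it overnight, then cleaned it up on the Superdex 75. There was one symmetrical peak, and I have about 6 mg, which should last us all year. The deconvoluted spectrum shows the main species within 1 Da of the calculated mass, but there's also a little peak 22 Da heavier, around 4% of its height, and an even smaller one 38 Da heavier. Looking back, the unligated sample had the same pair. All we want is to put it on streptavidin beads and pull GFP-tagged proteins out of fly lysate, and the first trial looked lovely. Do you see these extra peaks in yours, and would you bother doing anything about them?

Those are almost certainly sodium and potassium adducts, and I wouldn't do anything about them. Sodium replacing a proton adds 22 Da, and potassium adds 38 Da. The pair is very common in electrospray spectra of proteins, because traces of salt from buffers, glassware and solvents associate with the protein during ionisation. A sodium peak at 4% is quite ordinary, and seeing both before ligation fits that explanation. They have no bearing on binding to GFP or streptavidin.

If you ever want a tidier spectrum for a figure, desalt a few micrograms on a C4 tip or lengthen the aqueous wash on the LC, using fresh MS-grade solvents and plastic vials. The extra peaks should shrink. There is no reason to repurify the stock, since the correct mass, a symmetrical Superdex peak and a working pull-down are all the evidence you need.

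As this batch has to last a year, put your effort into storage. Snap-freeze single-use aliquots at around 1 mg/mL in your gel filtration buffer with 10% glycerol, and keep them at −80 °C. A thawed tube will usually be fine for a week or two in the fridge.

For the pull-downs, bear in mind that fly lysate contains naturally biotinylated carboxylases, which bind any vacant streptavidin. If they show up as background, or you move on to proteomics, load the nanobody first, block the beads with about 100 µM free biotin for ten minutes, and wash before adding lysate. Running lysate from flies without GFP alongside will show you what background remains. Otherwise, carry on just as you did in the trial.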